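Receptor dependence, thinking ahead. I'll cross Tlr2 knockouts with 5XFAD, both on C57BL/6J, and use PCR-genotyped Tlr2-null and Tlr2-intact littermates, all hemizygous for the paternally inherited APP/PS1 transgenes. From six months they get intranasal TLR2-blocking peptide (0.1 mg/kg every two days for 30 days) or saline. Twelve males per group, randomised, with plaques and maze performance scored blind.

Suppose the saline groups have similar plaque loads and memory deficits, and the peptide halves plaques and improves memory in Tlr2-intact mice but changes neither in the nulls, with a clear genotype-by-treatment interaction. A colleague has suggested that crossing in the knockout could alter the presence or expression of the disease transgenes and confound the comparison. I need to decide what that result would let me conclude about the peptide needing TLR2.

That result would support the conclusion that the peptide needs TLR2 to reduce plaques and improve memory in these mice at this dose.

For altered transgenes to explain it, the nulls would have to have lost them or express them so differently that the disease was absent or beyond rescue. PCR confirms their presence, and all mice are hemizygous littermates on the same background with paternal inheritance, which matches dosage and parent of origin. More directly, the saline groups have similar plaque loads and memory deficits. The transgenes are therefore producing comparable disease in both genotypes, with equal room for improvement, and the colleague's suggestion does not account for the lost response.

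Each peptide group is also compared with saline controls of its own genotype, and the clear interaction shows that the treatment effects really differ. This establishes a requirement for the receptor without identifying the cell type or proving direct binding. I can report the peptide's benefit as TLR2-dependent.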